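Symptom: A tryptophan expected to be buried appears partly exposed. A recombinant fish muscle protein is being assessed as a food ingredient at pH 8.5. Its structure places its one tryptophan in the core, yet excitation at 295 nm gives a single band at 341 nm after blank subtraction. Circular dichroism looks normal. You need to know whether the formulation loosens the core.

Possible cause: Some of the light may come from tyrosinate, which absorbs at 295 nm and emits at 340-345 nm. A protein can lower a tyrosine's pKa from about 10.5 to 7-8, leaving it mostly ionized in this formulation. The blank contains none of this signal, and overlapping emitters can produce one band.

Test: Replace the tryptophan and scan that variant at identical concentration, pH and settings. If it is essentially dark, interpret your original peak as usual. If it emits, follow its 295 nm absorbance across pH alongside free tyrosine and fit the pKa. A transition near the formulation pH points to tyrosinate, provided you rule out contaminants, unfolding and changes in any cofactor.

Remedy: Subtracting an emitting variant gives only a rough correction, so label the site with 7-azatryptophan. Wash a culture of a tryptophan auxotroph, starve it for about 30 minutes, supply the analogue, and induce. Excite at 310-320 nm and read near 380 nm. Verify that unlabelled protein shows no band and labelled protein functions normally, then reassess the formulation.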